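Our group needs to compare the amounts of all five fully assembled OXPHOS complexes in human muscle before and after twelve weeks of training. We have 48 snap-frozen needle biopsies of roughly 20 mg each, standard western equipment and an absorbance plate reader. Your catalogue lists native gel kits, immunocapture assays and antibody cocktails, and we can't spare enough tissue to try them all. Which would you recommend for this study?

I'd use native gels, blotted with an antibody cocktail validated for native samples: blue native for Complexes I to IV and high-resolution clear native for Complex V, because Coomassie can detach its F1 domain and make you underestimate the intact enzyme. This separates all five assembled complexes from their intermediates using one extract. SDS cocktail blots only report subunit abundance, while immunocapture can include partial assemblies and is better for following up one or two complexes.

Homogenise 10 to 15 mg in cold sucrose buffer with protease inhibitors, saving some homogenate for protein and citrate synthase assays on your plate reader. Clear at 600 g for 10 minutes, then pellet membranes at 20,000 g for 20 minutes. Solubilise on ice for 20 minutes with about 2 g dodecyl maltoside per gram of protein, choosing digitonin only if you want supercomplexes. Spin again and reserve 5 µg per lane for Complex V. Add Coomassie G-250 to the rest, run 10 to 20 µg on 3 to 12% gels and transfer to PVDF. Run the reserved portion with 5% glycerol and no Coomassie, using 0.05% deoxycholate and 0.02% dodecyl maltoside in the cathode buffer.

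Run each participant's biopsies side by side, ideally in duplicate, with a pooled reference on every gel. Report results both per amount of starting muscle and relative to citrate synthase, because training increases mitochondrial content. Normalising only to Complex II or porin could hide your effect.

Practise on spare frozen muscle first, using a dilution series to find the linear range. If one complex is too faint with the cocktail, probe it separately.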